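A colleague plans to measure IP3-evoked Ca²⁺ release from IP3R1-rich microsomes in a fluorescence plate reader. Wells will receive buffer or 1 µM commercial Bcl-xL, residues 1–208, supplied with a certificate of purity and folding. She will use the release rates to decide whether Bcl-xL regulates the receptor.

This product lacks the membrane anchor and risks a false negative. In nuclear patches, anchorless Bcl-xL is ineffective at 1 µM despite being folded, whereas full-length protein inhibits. Purified Bcl-2 survives the same deletion, so relatives offer no guidance. Microsomes need their own comparison. She should obtain residues 1–233, exclude tail clipping by intact mass, and confirm that the protein suppresses Bax-driven liposome leakage. She should then run both forms at matched doses and submaximal IP3, trying more of the short form before declaring it inactive. Revise the plan around full-length protein.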